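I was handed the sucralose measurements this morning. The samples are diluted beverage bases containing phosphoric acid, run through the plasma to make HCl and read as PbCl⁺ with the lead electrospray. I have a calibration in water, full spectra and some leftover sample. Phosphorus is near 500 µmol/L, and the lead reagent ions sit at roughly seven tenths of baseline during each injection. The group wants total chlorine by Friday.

My instinct is to divide by 0.7, but that could put me about 30% high. Those missing ions largely become PbH₂PO₄⁺, which probably goes on reacting with HCl. Lead favors chloride, as its aqueous formation constants suggest, so I expect to lose only about a tenth of my signal, a third of the apparent damage.

That mechanism is unproven, so I will measure the response directly. I will run one sucralose standard in water and in matching phosphoric acid, divide my results by the fraction of signal retained, and check a spiked sample.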